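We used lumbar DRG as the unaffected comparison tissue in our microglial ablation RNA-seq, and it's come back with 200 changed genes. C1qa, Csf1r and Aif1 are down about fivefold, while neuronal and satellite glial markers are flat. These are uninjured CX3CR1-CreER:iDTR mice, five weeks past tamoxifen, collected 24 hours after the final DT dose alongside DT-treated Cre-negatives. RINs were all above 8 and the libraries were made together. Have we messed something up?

Almost certainly not. Your best explanation is that you ablated the resident DRG macrophages too. They express CX3CR1, and many are long-lived and self-renewing, so they still carry the recombined DTR allele five weeks after tamoxifen. The wait clears recombined blood monocytes but does not make the model specific to microglia, and DT reaches the ganglia easily. At 24 hours, you collected before these cells could repopulate. A fivefold fall in C1qa, Csf1r and Aif1 with flat neuronal and glial markers is just what macrophage loss looks like, and your controls argue against DT toxicity or a library problem.

The quickest check is in the data you have. Map the 200 genes onto a published DRG single-cell atlas. I would expect most downregulated genes to be macrophage genes, including Cx3cr1, Tyrobp, Fcer1g and Mrc1. Don't lean on Cx3cr1 itself, because the knock-in removes one copy. Examine upregulated genes separately, since interferon or chemokine responses could reflect cell death or incoming monocytes.

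Then stain DRG for Iba1 and CD68 or F4/80 in four or five mice per group at the same time point, counting cells per area of neuron-rich tissue. Fewer cells would confirm ablation. If numbers are unexpectedly preserved, check macrophage state by flow cytometry, and use a Cre reporter without DT to see which cells recombined. Collect sciatic nerve too, as its resident macrophages may also be affected.

Keep the dataset, but describe the DRG as a second depleted tissue and use the Cre-negatives within each tissue as your reference. Avoid subtracting the DRG changes from the CNS results, which would remove real microglial signal. Whole blood is a better check that circulating cells were spared.

Any pain phenotype at this time point could involve either population. To separate them in acute tests, aim for three days after the last DT dose, when DRG macrophage numbers should have recovered but spinal microglia are still largely absent. Confirm that window for your regimen by staining cord, DRG and paw skin on days 2 to 4. The new macrophages may not function or express genes normally, so the DRG still won't be an unaffected RNA-seq reference. For longer experiments, I would use Tmem119-CreER or P2ry12-CreER, accepting that recombination may be less complete. Low-dose intrathecal Mac-1-saporin is an alternative, but it can reach the ganglia, so verify DRG sparing with either approach.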